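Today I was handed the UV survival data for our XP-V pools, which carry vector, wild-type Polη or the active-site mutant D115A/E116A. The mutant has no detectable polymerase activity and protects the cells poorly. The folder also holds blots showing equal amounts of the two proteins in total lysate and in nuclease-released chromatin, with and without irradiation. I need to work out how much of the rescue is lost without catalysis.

I will read the dose leaving 37% survival from each curve and compute (wild type − mutant)/(wild type − vector). I would distrust that ratio if the substitution also kept Polη off chromatin, as changes in its ubiquitin-binding zinc finger can, because it would then combine two defects. Here the zinc finger is untouched, and the blots show that the inactive enzyme reaches chromatin normally. The three existing pools are therefore enough. I will report the ratio, with its spread across independent experiments, as the fraction of rescue lost without catalysis.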